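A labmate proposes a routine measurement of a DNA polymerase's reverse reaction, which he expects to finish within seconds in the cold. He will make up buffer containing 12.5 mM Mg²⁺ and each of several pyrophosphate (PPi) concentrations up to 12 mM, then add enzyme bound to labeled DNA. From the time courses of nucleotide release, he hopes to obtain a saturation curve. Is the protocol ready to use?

The order of addition needs reversing. Above approximately 5 mM, Mg-PPi can precipitate while his buffers wait, leaving the dissolved concentration unknown. He need not abandon those concentrations yet. For the exonuclease-deficient E514Cou variant of T7 polymerase with thioredoxin at 4 °C, reactions triggered by 12.5 mM Mg²⁺ give rates along one hyperbola as far as 12 mM PPi. Other systems need their own check, but this is where to begin.

He should combine PPi with the complex in metal-free buffer, verifying that it does not bind there. He should then trigger the reaction with Mg²⁺ and 20 µM unlabeled dATP for a dAMP-ended primer, stop samples in 0.3 M EDTA, and fit single exponentials.

Because dwindling free magnesium might contribute to a plateau, his highest PPi needs a second run with 5–10 mM more Mg²⁺ at equal ionic strength. Enzyme-free copies of both, at the assay temperature, set the deadline: samples count only before clouding. Unequal rates call for a titration at constant free Mg²⁺. With equal rates, he should leave the data unscaled and quote apparent constants.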